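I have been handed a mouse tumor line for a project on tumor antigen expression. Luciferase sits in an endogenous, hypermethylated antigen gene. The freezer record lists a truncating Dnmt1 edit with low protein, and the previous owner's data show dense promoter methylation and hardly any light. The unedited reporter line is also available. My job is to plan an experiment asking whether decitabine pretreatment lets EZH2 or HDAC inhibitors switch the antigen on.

My first thought is to treat the histone drugs alone as token controls, since methylated genes usually need demethylating first. But that rule assumes intact DNMT1. With little, truncated protein, either drug alone might give something like tenfold induction or more on a promoter that stays methylated. If I assume those arms are flat, I could credit pretreatment with a response that never needed it.

I should be cautious, because the evidence comes from one human colorectal background and one allele. I have to find out whether these mouse cells behave similarly.

First I will map the edit and run a blot, to learn whether interaction regions are missing as well as protein. DNMT1 helps bring in HDAC1/2, EZH2 and LSD1, and losing that function could leave the gene primed despite its dark baseline.

Next I will record two predictions per drug. Decitabine should give the most light and reduce methylation. The histone drugs should give less light and leave methylation alone.

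The single agents deserve most of my effort. I will titrate all three in edited and unedited cells for 72 hours, building around 1 µM tazemetostat and 300 nM mocetinostat. Each value gets divided by its own line's vehicle value. Combinations can wait until I have those curves.

I will save DNA for promoter bisulfite sequencing, since brightness cannot tell me that methylation was lost. Matching samples will go to qPCR for several methylated genes and to promoter ChIP. If the line is primed, tazemetostat should strip H3K27me3 and mocetinostat should raise H3K27ac, each more than in unedited cells.

Should we later need a readout selective for demethylation, I will consider a Uhrf1 hypomorph. Restoring full-length Dnmt1 would test the recruitment idea. Whatever happens, I cannot assume that single-agent activity here carries over to tumors with normal DNMT1.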